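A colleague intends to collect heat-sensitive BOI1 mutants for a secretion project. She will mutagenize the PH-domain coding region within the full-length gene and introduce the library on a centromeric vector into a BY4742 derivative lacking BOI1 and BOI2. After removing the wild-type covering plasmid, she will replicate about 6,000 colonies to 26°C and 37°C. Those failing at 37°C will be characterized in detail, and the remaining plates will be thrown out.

Selecting at 37°C alone is conventional, but it would lose a known class of mutants in this very system. Cells relying on full-length boi1-1, boi1-2 or boi1-3 plasmids grow at 26°C, fail at 35°C, and grow quite well at 37°C. They would pass both of her plates and go into the waste.

The most valuable revision is to add a 35°C replica to the primary screen. Detailed characterization afterward is no substitute, since it reaches only the colonies she has already picked. Nor should she drop the extra plate because a small pilot turns up nothing on it. The number of additional alleles it will yield is uncertain, and rare hits can easily be absent from a small sample.

I recommend proceeding with replicas at 26, 35 and 37°C, read after two days. She should save everything that grows on the cool plate and fails on at least one warm plate. She should then spot those candidates beside wild type at 26, 30, 35 and 37°C and assign each its own restrictive temperature.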